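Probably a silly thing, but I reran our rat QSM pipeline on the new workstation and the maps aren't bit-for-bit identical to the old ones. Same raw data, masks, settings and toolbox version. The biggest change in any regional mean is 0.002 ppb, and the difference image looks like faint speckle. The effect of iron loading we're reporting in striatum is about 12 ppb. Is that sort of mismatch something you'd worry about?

No, I wouldn't worry. Your largest change is 6,000 times smaller than the striatal effect, and faint speckle is what you'd expect from floating-point rounding. Different processors, maths libraries and thread counts do the arithmetic in a slightly different order, and iterative solvers carry those differences into the final map. A real processing change would usually leave anatomical structure, streaks or an offset in the difference image.

Carry on with the new workstation, and keep your existing results. For tidiness, take the paper's final numbers from one machine and note its software versions. It's also handy to save this dataset as a check for future upgrades, with a tolerance of perhaps 0.05 ppb on regional means.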